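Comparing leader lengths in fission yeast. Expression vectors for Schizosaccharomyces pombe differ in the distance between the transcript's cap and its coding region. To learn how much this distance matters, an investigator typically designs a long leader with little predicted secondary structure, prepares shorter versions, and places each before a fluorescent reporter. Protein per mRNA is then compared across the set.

A motif's expected count is roughly sequence length multiplied by the product of its base frequencies. Longer leaders therefore carry more copies even at constant composition. Designing against pairing can enrich cytosine-rich motifs reported to repress budding yeast translation, making distance appear costly. Exclude them during design, keep the first 45 nucleotides and start context identical, and lengthen only the interior. Budding yeast should then lose roughly half its output between 50 and 500 nucleotides. Neither that figure nor the motifs can be assumed for fission yeast, so compare equally long leaders with and without them.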